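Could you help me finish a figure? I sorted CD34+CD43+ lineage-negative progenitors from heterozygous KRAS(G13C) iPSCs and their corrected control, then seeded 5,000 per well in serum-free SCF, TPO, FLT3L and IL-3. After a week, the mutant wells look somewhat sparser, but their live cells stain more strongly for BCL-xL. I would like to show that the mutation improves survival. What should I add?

Add a comparison with and without IL-3 before making that claim. The sparse wells may be real: these mutants can outlast and outcycle controls in SCF plus FLT3L, yet fall behind when IL-3 is supplied. Your stain leaves out every cell that died, so it cannot show better population survival.

1. Keep your sort and equal seeding. Run SCF plus FLT3L, SCF plus FLT3L plus IL-3, your current cocktail, and single cytokines where possible.
2. Count with beads after seven days. Multiply viable events by beads added, then divide by bead events.
3. Divide mutant yield by control yield for each medium, and see whether IL-3 brings the ratio under one.
4. Measure EdU incorporation and death separately in lean and rich media. Retain dying cells for Annexin V/7-AAD and sub-G1 analysis, and check that these readouts account for the yields.

This pattern rests on little donor diversity and is not consistent across labs, so confirm it in independent differentiations. Build the figure around counts and death, and name the cytokines in any survival claim.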